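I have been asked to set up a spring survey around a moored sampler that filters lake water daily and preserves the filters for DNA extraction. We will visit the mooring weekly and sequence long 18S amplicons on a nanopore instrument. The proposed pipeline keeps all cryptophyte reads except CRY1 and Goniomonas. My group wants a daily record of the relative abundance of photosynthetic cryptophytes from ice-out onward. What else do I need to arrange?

I need a way to see plastids, and the sampler gives me only DNA. Spring reservoir water can be full of plastid-free cells that bind a cryptophyte probe, few of them CRY1 before the bloom, even while metagenomes return mostly algal cryptophyte names. If those cells are close kin of the algae and share their read assignments, our pipeline would let them through. Whether that applies to my lake and my amplicons is something I have to check.

At each visit I will take water beside the intake as the sampler runs, add Lugol's solution, and keep it dark. I will count and size plastid-bearing cryptophytes in settling chambers. For six to eight dates covering the lead-up, bloom and decline, I will set counts against filtered reads, each as a proportion of the same taxa within the same size limits.

Agreement would let me use the daily reads, backed by occasional counts. Otherwise, I will report weekly biovolume as our photosynthetic record. I am adding amber bottles to the kit for every mooring visit.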